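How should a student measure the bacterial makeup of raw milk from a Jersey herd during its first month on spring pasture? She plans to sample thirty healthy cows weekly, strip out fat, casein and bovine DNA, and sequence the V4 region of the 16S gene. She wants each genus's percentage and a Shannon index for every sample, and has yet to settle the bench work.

She should digest with lysozyme plus mutanolysin for 30 minutes, then proteinase K for 30, before heating, beating and column purification.

Reads come from released DNA, so percentages depend on which cells open. Total yield can therefore hide differences. Beating alone amplifies similarly with PowerFood, yet gives lower Staphylococcus and Streptococcus shares and diversity.

Judging accuracy thus requires known proportions, supplied by a whole-cell mock of those genera, Gram-negatives and Corynebacterium. As labs get differing results, she should test milk and mock with and without enzymes, compare gentle and hard beating, and adopt whatever reproduces the mock best.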